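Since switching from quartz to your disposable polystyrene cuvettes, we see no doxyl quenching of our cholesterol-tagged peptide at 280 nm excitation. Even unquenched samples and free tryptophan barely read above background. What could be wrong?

The cuvettes are almost certainly the cause. Polystyrene absorbs strongly at 280 nm and is generally only suitable above about 340 nm, so hardly any excitation light reaches your sample. That explains why free tryptophan is also dark, and it leaves no signal for the doxyl probes to quench.

Go back to a quartz fluorescence cuvette. Moving to 295 nm or raising the detector voltage won't make polystyrene reliable. If you need disposables, choose UV-transparent ones rated below 280 nm with four clear sides, and check their background with buffer. Many UV disposables have only two optical faces, and ordinary acrylic is marginal at this wavelength.

To confirm, read the same 5 µM tryptophan solution in quartz and polystyrene, exciting at 280 nm and scanning from 300 to 450 nm. You should see a strong peak near 350 nm only in quartz. Restore your original slits and gain first if you increased them, to avoid saturating the detector. If quartz is dark too, check the shutter, filters, lamp and fill height. The water Raman peak near 309 nm gives a quick instrument check.

Discard the polystyrene readings, since blank subtraction cannot rescue them. Your stocks should be fine, but make fresh dilutions for the repeat, because cholesterol-tagged peptides and doxyl lipids can stick to plastic.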